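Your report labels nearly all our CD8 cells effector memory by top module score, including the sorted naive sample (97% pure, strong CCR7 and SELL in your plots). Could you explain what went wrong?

The effector memory labels are wrong for your naive sample, and the likeliest cause is my assigning each cell to its highest raw module score. Please set aside the CD8 subset proportions and any comparisons based on them.

A module score is the average expression of a gene list minus that of control genes drawn from broad expression bins. Highly expressed markers get poorly matched controls, giving each list its own offset. The effector memory score can therefore sit higher in almost every cell, even though the naive score peaks in the right cells. I should have checked the labels against your sorted sample before reporting them.

I would correct it in this order:

1. Plot all the subset scores by sample on a shared axis. If the naive score is highest in the sorted sample but still falls below its effector memory score, that supports a baseline offset. If naive already wins there, the error is in how I mapped scores to labels.

2. Check the lists gene by gene. General CD8 T cell genes could inflate the effector memory score, while missing or poorly detected genes could weaken the naive signature. I would keep only those that distinguish the subsets.

3. Rescore with Adjusted Neighborhood Scoring (ANS), which largely removes the offsets by matching controls closely to each marker's mean expression. I would pool the CD8 cells from all samples, since scores are relative to the cells included, confirm that each score averages near zero, and relabel by the highest.

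4. Recluster the CD8 cells and check the new labels against marker combinations. Naive cells should have CCR7, SELL and LEF1 with little CCL5, effector memory cells GZMK and CCL5 with low CCR7, and terminal effectors GZMB, FGFBP2 and CX3CR1. Ambiguous clusters would keep a broader label.

5. Validate against your sorted sample, without using it to tune the calls. Close to 97% should come out naive. I would also compare with a reference method such as Azimuth or SingleR, which is the fallback if the subsets separate poorly.

Naive and central memory cells may remain hard to separate, because standard gene counts don't distinguish CD45RA from CD45RO. Any flow data you have on the other samples would help check that boundary.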